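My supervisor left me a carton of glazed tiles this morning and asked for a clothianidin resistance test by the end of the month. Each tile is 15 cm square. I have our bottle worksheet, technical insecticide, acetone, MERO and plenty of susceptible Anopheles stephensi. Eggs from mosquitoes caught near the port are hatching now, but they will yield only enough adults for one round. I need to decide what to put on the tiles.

I should fix MERO near 2000 ppm and calibrate on the colony before using any port mosquitoes. Copying the worksheet by area would be reasonable with plain acetone, but MERO-dependent compounds can need some 10 to 200 times more insecticide on tiles. I could waste my only field sample on false resistance.

The adjuvant comes first because clothianidin responds to it far more strongly on tiles than in bottles. Once MERO-only tiles prove harmless, I will use that diluent for eight concentrations, descending fivefold from 10 mg/ml. At 1.125 ml per tile, that covers 500 to about 0.006 mg/m². I will dry for an hour, expose for half an hour and score a day later. A midpoint around 1 mg/m² is plausible, though too weakly supported to justify narrowing the range.

After adding intermediate doses and confirming almost total kill on separately coated batches, I will use twice the LC99.9 provisionally. The port adults will be split between those tiles and standard bottles, with colony controls in both. The bottles will support any formal report.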